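An immunologist would naturally assume that antibodies blocked by filling a gap in HIV's sugar coat must target that gap. Yet the mutation restoring one such sugar also blocks antibodies against a neighbouring site, inflating the apparent response to the gap. Testing a second sugar separately, alongside mutations in the neighbouring site, sorts them out.

A mutation reports everything it disturbs, whatever it was made for.

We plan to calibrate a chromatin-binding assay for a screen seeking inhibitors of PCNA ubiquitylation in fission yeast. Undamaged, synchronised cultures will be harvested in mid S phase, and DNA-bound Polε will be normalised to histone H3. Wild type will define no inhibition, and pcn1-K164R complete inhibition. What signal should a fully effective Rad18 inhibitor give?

This scale equates one substitution with one lost function. Because a protein's functions share structure, it may include unrelated damage. K164R corresponds to the restored sugar, and PCNA's ordinary work to the neighbouring site. A perfect inhibitor could therefore score near zero and be discarded.

K164R can lower bound Polε and slow bulk replication while deletion of the ubiquitin ligase Rad18 barely affects either. Deleting the SUMO ligase Pli1 also spares Polε. The allele probably makes a partly defective PCNA, although results vary between labs, so check before screening.

1. Measure bound Polε in wild type, K164R, rad18Δ and pli1Δ.
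2. Abandon this readout if only K164R lowers it.
3. Score ubiquitylation directly in denaturing extracts, with rad18Δ defining complete inhibition.
4. Examine hits for the subtler rad18Δ defects: delayed late-replicating regions, less loaded PCNA and more single-stranded gaps.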